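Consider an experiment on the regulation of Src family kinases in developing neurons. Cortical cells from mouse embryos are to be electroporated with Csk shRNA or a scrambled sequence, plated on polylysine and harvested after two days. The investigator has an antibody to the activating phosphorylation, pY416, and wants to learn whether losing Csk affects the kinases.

The natural first choice is to blot whole lysates. That signal scarcely changes, however, even though knockdown increases the share of pY416 that co-purifies with surface proteins. To see this shift, biotinylate the surface of intact neurons, quench, and lyse without SDS so that the kinases keep their binding partners. Reserve an input sample and collect the labeled proteins on streptavidin beads, treating all cultures identically. Blot both fractions together for pY416. Compare the pull-down-to-input ratio between conditions, and present each signal beside it, because parallel increases cancel on division.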